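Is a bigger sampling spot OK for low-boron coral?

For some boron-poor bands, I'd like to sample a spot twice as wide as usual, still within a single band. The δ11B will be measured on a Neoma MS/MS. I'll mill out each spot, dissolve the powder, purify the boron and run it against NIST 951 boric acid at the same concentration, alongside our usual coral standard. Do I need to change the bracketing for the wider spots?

No. Spot width matters during nanosecond laser ablation on the Neoma MS/MS, where a carbonate beam wider than the glass beam raises δ11B, opposite to the fall on Neptunes. There you would use one beam size of 50 to 80 μm and the same laser settings for both.

Your boron arrives as a purified solution at the standard's concentration, so the plasma receives the same thing however wide the hole was. Mill the larger spots, check your coral standard against its accepted value as always, and bracket as planned.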